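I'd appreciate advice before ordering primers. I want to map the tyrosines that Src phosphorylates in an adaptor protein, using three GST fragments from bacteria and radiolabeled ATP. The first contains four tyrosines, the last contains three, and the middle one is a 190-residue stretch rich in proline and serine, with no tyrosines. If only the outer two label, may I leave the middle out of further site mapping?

Yes, you may. A negative fragment deserves a second look when it contains plausible sites, because a bacterial fragment can fail to label while a shorter piece of it labels efficiently. That is known for one kinesin fragment pair with Aurora B, and in other systems you would check by assaying the long and short pieces together.

Your middle fragment has no tyrosine, however. Whatever its folding, and wherever you cut it, it cannot supply a phosphotyrosine site. Subcloning it would add nothing to your map.

Run the screen as planned, with matched loading, a known Src substrate, and kinase-dead, GST-only and no-substrate reactions. Src phosphorylates itself, so make sure that the bands you score belong to your fusions. Then identify the modified residues in the outer fragments by mass spectrometry. Follow up both even if one is much brighter, and look for the modifications in native adaptor before describing them as real sites. Order primers for the two outer regions and drop the middle one.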